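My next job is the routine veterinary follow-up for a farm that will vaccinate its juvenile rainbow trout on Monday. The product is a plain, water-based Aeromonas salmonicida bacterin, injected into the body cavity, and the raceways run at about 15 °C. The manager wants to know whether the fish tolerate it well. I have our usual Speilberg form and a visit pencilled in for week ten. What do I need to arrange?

I should visit at three weeks as well, and record pigment and fluid separately both times. With this bacterin, single pigment spots are common at three weeks in the fat under the injection site, without adhesions. My form mainly grades adhesions, so it would make those fish look unaffected.

I'll keep the Speilberg score and add two grades, pigment and adhesions, each running from 0 (none) to 3 (extensive). Neither captures fluid, so distension and abdominal fluid get their own boxes. The early swelling that affects most fish and clears by week ten belongs to bacterin with CpG, so I don't expect it from this product.

I also need uninjected and buffer-injected fish, kept like the rest, at each visit. Buffer alone gives occasional spots by ten weeks, so I couldn't blame every late spot on the vaccine. Someone else can code the fish before I examine them.

I'll ring the manager today to reserve the controls and fix the earlier date.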